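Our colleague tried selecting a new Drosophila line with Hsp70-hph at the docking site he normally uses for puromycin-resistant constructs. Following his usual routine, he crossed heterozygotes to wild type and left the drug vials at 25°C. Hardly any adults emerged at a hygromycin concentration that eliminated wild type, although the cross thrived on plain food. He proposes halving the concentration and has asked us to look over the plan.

Halving the dose risks escapers and leaves the likely cause untouched. Leaky Hsp70 expression can support puromycin selection yet fail for hph at the same site. He should heat the vials to 37°C for 30 minutes, starting 24 hours after setup and repeating on days 3, 5 and 7. Since the evidence comes from a single insertion, he should compare heated and unheated vials across doses, including non-carrier controls. The right dose is the lowest that kills all non-carriers while the cross yields about half as many adults as equally heated vehicle vials.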